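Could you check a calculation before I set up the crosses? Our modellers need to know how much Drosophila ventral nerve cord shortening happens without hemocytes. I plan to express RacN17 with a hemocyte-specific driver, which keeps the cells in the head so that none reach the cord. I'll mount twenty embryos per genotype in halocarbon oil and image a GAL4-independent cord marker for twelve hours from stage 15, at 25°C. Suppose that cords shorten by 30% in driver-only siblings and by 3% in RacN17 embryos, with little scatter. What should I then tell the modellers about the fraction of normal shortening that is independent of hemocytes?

Dividing 3% by 30% gives 0.10. For a cord roughly 350 µm long, I am comparing about 10 µm of shortening with 105 µm, and both are resolvable. With twenty embryos per group and little scatter, sampling error will hardly move that ratio. The marker does not depend on GAL4, and the siblings share the oil, temperature and illumination, so those don't trouble me either.

What has actually been removed, though? The embryo still has its several hundred hemocytes, now gathered in the head. They are major sources of collagen IV and laminin for the basement membrane that helps the cord condense, and blocking Rac-dependent migration need not stop secretion. I have removed contact and local deposition while potentially leaving most of the supply.

Could that supply reach the cord? A large protein diffusing at 1 to 10 µm² per second covers 300 µm in roughly one to twelve hours, and muscle contractions will later stir the hemolymph. Binding near the source could slow delivery, but distance alone cannot isolate the cord during this recording. The residual shortening could therefore still depend on hemocytes.

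I am tempted to call 10% an upper limit, but even that assumes the trapped cells can only help. Matrix piled up at the anterior end might instead resist shortening. These two genotypes cannot separate those effects, so the modellers' quantity requires embryos in which hemocytes never form.

I would tell the modellers that 10% of normal shortening over this window persists when hemocytes are kept off the cord, and that the hemocyte-independent fraction remains undetermined. I am confident of that distinction, although secretion from the head is a risk of unknown size. To get their number, add a cross giving hemocyte-free embryos, using the hemocyte-specific serpent allele srpAS, and image them identically alongside their siblings.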